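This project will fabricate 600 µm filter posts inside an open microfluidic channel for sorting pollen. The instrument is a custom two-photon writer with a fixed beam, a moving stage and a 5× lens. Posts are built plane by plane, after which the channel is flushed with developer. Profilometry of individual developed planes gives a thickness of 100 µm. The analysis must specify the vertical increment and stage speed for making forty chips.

The increment will be selected from developed, full-height test posts. Individual plane thickness can overstate it roughly fivefold, because overlapping planes may still shrink or separate in developer. Since that factor is uncertain for this instrument, we will test 5 µm and 10–100 µm in 10 µm increments, at several exposures that single planes survive. After flushing, side views will provide survival, shape and the ratio of measured to intended height. We will adopt the largest increment that consistently gives sound posts with a ratio near one. Failed posts will prompt a smaller increment, as stronger or slower exposure is unlikely to rescue them. Throughput will then be improved through stage speed.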